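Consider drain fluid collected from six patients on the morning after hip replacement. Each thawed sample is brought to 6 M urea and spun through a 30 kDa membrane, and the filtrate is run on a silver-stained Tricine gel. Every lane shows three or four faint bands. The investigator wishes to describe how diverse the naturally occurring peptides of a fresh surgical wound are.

These lanes show only what urea recovered. Urea alone extracts wound fluid peptides poorly, and adding acid or the surfactant RapiGest before filtration can turn a few bands into many. The additives probably loosen peptides from retained proteins or the membrane, although this is untested. Mass spectrometry of the existing filtrates cannot restore what stayed behind.

The investigator should therefore re-extract before interpreting. Three 100 µL aliquots of one fluid each receive 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. One has no additive, one contains RapiGest at 0.05% final concentration, and one contains 0.1% trifluoroacetic acid. After 30 minutes at room temperature, each is spun through a buffer-rinsed 30 kDa regenerated cellulose filter for 30 minutes at 14,000 g. A 100 µL buffer wash is pooled with each filtrate.

A richer gel pattern with either additive shows that extraction was limiting. The buffer is then chosen by unique peptides identified by LC-MS/MS, because protein counts can conceal differences. Evidence for these conditions is limited, so the gain should be measured in the material at hand.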